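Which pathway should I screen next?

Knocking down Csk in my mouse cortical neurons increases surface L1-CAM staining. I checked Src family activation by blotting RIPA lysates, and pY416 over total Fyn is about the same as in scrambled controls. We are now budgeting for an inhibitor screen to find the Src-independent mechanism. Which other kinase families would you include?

Hold the order, because you haven't excluded Src kinases. Removing Csk can activate them at the plasma membrane while bulk pY416 stays nearly flat, probably because pools such as perinuclear Fyn were scarcely regulated by Csk anyway.

Take fresh paired cultures and tag their surfaces with 0.5 mg/mL sulfo-NHS-biotin for half an hour at 4°C. Quench in glycine. Swap RIPA for an SDS-free 1% Triton buffer with protease and phosphatase inhibitors, since you want the untagged kinases to ride along with tagged proteins. Retain some input, do a streptavidin pull-down, and probe both on one unsaturated pY416 blot.

Work out pull-down/input for each culture, followed by knockdown/scrambled for each pair. Values consistently above one, driven by the pull-down, put Src kinases back among your leading candidates, although they don't prove causation. Don't use L1-CAM as the loading reference, as yours is already changing. Check capture with a streptavidin blot.

This approach has had little validation, so include unbiotinylated cells and ideally a second hairpin before deciding about the screen.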